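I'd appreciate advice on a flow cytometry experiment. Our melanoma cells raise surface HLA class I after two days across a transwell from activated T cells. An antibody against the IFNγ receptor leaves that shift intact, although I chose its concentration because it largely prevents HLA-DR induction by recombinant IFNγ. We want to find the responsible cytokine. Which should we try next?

Such histograms can arise when a trickle of IFNγ signaling escapes the antibody, too little for HLA-DR but enough to saturate class I. Test that before changing cytokines.

Stain both markers across an IFNγ series extending down to no class I response. Then titrate the antibody against a dose that maximizes class I and covers likely transwell exposure. You need a tolerated concentration that keeps class I near its untreated intensity. Repeat the coculture beside that control. Only with class I blockade verified does a persistent shift argue against a requirement for IFNγ.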